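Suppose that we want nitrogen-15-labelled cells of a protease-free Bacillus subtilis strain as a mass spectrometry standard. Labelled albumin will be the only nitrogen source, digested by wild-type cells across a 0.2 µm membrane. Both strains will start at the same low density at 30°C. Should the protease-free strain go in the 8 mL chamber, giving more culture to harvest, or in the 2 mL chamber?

Wild-type cells in the harvest would spoil the standard, but pores of this size keep them out. The choice turns on something else: enlarging the population to be harvested shrinks the one that feeds it. An enzyme released into common liquid benefits every cell, although only some have invested in it. If these retain too little of the return, they cannot increase, which is probably why such cultures sometimes fail outright when one might expect only a longer lag.

Here the wild type makes the investment, and the protease-free strain draws on the released nitrogen. In the large chamber, that strain forms 8/(8 + 2), or 80%, of the starting population. In the small chamber it forms 20%. The layout that promises four times the harvest may thus deliver little beyond the inoculum, and waste the labelled protein.

For Bacillus on albumin, 80% non-producers can prevent measurable growth on either side of a membrane, whereas 20% allows both strains to grow well. We therefore put the protease-free strain in the 2 mL chamber and add vessels if we need more material.

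These proportions rest on limited evidence, and laboratories disagree across organisms, some of which yield more as mixtures. We check first with unlabelled albumin at half, once and twice the intended concentration, keeping the chambers fixed and seeding 10%, 20% and 50% non-producers. We allow nine days, extend any culture that has yet to plateau, and commit the label to the condition giving the most protease-free cells.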